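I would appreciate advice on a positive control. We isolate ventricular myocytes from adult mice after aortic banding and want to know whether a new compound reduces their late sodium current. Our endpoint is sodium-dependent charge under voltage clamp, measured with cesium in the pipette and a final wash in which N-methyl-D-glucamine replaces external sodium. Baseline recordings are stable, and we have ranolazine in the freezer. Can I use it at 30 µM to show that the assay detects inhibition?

Yes, ranolazine suits this job. It becomes a poor control in mouse myocytes when the endpoint is action potential shortening, because at 30 µM it can lengthen APD90, presumably by affecting other currents. Your endpoint is the sodium current itself, with voltage imposed and potassium currents suppressed. Ranolazine does inhibit that current, so go ahead and expect a reduction.

Hold at −120 mV and depolarize to −20 mV for one second, repeating every ten seconds. Collect a steady baseline, apply ranolazine until the response levels off, and finish with your sodium-free wash. Subtract that last trace from the others, integrate between 350 and 800 ms, and divide by cell capacitance. Percentage inhibition is 100 × (1 − charge with drug/charge at baseline).

Run the new compound and vehicle on the same schedule in separate cells, so that rundown is not counted as block. Monitor seal quality and series resistance throughout. If ranolazine reduces the charge clearly more than vehicle does, you have shown that the assay detects inhibition.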